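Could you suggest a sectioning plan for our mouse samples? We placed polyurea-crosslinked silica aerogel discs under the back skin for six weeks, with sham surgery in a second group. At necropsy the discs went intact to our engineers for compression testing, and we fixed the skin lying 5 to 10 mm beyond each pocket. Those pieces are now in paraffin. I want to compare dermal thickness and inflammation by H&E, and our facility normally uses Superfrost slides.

Your facility's usual slides will do. Slide coating becomes critical when a section contains this aerogel, which readily comes off Superfrost, silane and poly-L-lysine early in staining and so calls for egg albumin-coated glass. Your discs went to the engineers, and your blocks hold only neighboring skin, so there is no aerogel to lose.

Cut 5 µm sections perpendicular to the skin surface, mount them on Superfrost, dry them and run routine H&E. Then measure dermal thickness and grade inflammation on coded slides, comparing matching sites in the two groups.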